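A substance can be present and still go undetected because something else in the sample gets in the way. Today's reading supplied an example. Positively charged detergents in seawater are measured with a dye, but negatively charged ones hide them, probably by pairing with them first. Pooling extracts to gain signal can therefore lose it. I take from this that an assay sees only what is free to react.

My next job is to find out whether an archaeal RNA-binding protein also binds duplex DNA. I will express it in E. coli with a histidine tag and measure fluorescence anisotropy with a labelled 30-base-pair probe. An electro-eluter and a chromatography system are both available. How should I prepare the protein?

I too will be measuring something drawn from a mixture full of potential partners, and any that stay attached could depress the reading. My protein matches the hidden detergent, my probe the dye, and bacterial RNA the masking partner. I could wrongly record no affinity.

With some proteins, RNA survives even SDS boiling, electrophoresis and electro-elution, and weakens DNA gel shifts. For my protein and instrument that is only a suspicion, so I will purify by the tag and split the stock. Half gets RNases A and T1, initially 0.5 and 20 units per 500 ng for 30 minutes at 37°C, and half gets buffer. I will titrate both and also read probe with RNase alone. Before believing a flat curve, I must confirm solubility and RNA removal. If either fails, I will try anion exchange or on-column urea washes with refolding.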